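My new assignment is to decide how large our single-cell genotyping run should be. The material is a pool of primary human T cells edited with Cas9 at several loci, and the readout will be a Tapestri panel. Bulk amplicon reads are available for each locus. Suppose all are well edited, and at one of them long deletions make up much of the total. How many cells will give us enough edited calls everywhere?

Above all, I need this pool run through both assays on a small scale before I commit. For every locus I'll lay the two indel-length histograms together, each scaled to all alleles, and look for a single-cell shortfall that sits only in the long deletions and exceeds replicate variation. Agreement elsewhere on the panel won't clear the deletion-heavy locus.

Simply copying the bulk rates is risky. At a PDCD1 target with abundant long deletions in primary human T cells, Tapestri's edited-allele rate falls as much as roughly 25 percentage points below bulk, and deletions past about 40 bp are scarcer.

Why would that be? Perhaps the shortened PCR products are recovered poorly. The caller might instead miss long deletions, or bulk PCR might overcount them, so the gap can't tell me which assay is right. My decision doesn't depend on the answer, because I am budgeting for the calls Tapestri will make.

For now, that locus gets the share of all bulk reads with small indels, an uncalibrated guess. If the pilot shows it is affected, I'll size the run on its measured single-cell rate.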